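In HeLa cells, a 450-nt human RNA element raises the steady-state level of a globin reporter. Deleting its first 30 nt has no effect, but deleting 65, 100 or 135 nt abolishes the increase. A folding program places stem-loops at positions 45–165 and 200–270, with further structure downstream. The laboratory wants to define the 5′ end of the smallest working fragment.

Question 1. Do the three failures establish that the first stem-loop is required?

Answer. They do not. Each leaves part of that stem-loop, which might mispair with the core. A required structure and a dispensable one with a disruptive remnant can give identical results, however often they are replicated.

Question 2. Which constructs would separate these possibilities?

Answer. Remove the stem-loop completely by deleting 170, 177 and 185 nt. Also delete about 275 nt to remove the next domain. Express each RNA level as (construct − no element)/(full length − no element), and judge it against control scatter. Returning activity would show that the first stem-loop is dispensable here, although it would not prove misfolding. How commonly this happens is unknown.

Question 3. How should the outcome determine the boundary?

Answer. Use the shortest reproducibly active construct, regardless of longer failures. If the 185-nt deletion and its neighbors were active, the provisional start would be 186, provided deeper cuts, including removal of the next domain, stayed inactive. If nothing recovered, the 30-nt deletion would still define the working start.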